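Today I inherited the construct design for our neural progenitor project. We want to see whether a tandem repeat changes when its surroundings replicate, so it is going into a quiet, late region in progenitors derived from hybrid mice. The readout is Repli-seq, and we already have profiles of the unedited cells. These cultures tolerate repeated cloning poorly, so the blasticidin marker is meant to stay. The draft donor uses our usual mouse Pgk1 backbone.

I should switch the marker to human PGK and keep its transcript short. In mouse ES cells, mouse Pgk1 can advance a late domain with nothing more than a small resistance cassette behind it. If that happened here, an inert repeat could look active, or a repeat that delays replication could look inert. Human PGK rarely has that effect in ES cells. I will read the actual promoter sequence, because a plasmid label could easily hide the wrong species.

The swap is only useful if transcription stops promptly. Human PGK can also advance timing when it drives a long gene, so I will include a polyA signal and choose an orientation with no long gene downstream.

I am extrapolating, though. The direct promoter evidence is from one ES cell locus, and progenitors may behave differently. I will therefore build a marker-only line in parallel with the repeat line, targeting the same site on the same single allele.

For the analysis, I need biological replicates of both lines and the unedited cells. I will assign reads to homologs and take log2(early/late) in 50-kb bins. My effect size is the edited-minus-homolog difference, less that same difference in unedited progenitors, since the two chromosomes may not start out equal. I will test it bin by bin and as a domain average.

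I will accept the marker only if its line stays within the spread of the replicates. In a region this late, two fractions could conceal a modest advance, so I am budgeting for multi-fraction Repli-seq.

Both edited lines also need allele-resolved nascent RNA sequencing to show whether polymerase escapes the cassette. If the marker-only line shifts, I must redesign or excise. If the repeat increases transcription, the marker has to come out before I claim a separate timing effect. I will flank it with loxP sites now, in case that extra cloning round proves unavoidable.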